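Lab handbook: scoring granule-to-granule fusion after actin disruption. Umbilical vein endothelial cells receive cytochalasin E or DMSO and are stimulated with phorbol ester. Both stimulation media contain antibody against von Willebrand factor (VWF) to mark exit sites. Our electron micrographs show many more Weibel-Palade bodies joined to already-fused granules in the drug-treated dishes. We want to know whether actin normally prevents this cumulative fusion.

1. Run drug and DMSO with and without antibody during stimulation. Antibody traps VWF, and combining it with cytochalasin greatly increases cumulative fusion, probably by stalling clathrin-mediated membrane retrieval. Antibody alone adds little, so matched controls miss this.
2. Gold-label external VWF after fixation, without permeabilising, so that labelling cannot obstruct release.
3. Score the fraction of fused granules touching another in serial sections, taking the drug's own effect from antibody-free dishes.
4. Do not blame persistence, because cytochalasin alone leaves granules open for minutes without increasing cumulative fusion.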